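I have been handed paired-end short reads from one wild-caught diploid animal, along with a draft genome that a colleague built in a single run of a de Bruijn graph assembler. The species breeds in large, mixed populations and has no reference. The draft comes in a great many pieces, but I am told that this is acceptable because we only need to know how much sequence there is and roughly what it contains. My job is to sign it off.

Can I treat these pieces as the right genome, cut small? At about 1% heterozygosity or above, I cannot. Alleles may assemble separately, so a shattered draft can be half again too long and still lack real sequence. N50 alone would reveal neither fault.

I need expectations that owe nothing to the draft, so I will take haploid size and heterozygosity from the raw reads' k-mer spectrum. Then comes the deciding check: map the reads back, remove duplicates, call variants, and divide SNPs by sequence length. If each allele has its own contig, reads will sort between them, lowering both depth and apparent heterozygosity. Regions where both run high may instead be collapsed paralogs.

I will also total the length at 200 bp and 1 kb cutoffs. A steep drop is a warning, and discarding the small pieces restores nothing.

Since one small parameter change can cause all this, I will rerun with neighbouring settings and keep a contiguous assembly that matches the spectrum. The rough sizes rest on narrow evidence, so my own reruns must decide.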